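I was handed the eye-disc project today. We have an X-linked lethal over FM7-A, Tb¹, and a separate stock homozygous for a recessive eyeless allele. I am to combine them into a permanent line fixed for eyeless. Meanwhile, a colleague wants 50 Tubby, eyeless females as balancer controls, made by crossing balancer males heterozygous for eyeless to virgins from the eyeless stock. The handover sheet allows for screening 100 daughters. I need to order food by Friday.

Before ordering, I should ask whether every parent can exist. Eyeless is on the fourth, and this balancer is an X;4 translocation. I must write it as two pieces: Ts(1), with Bar and Tubby, and Ts(4), an unmarked fourth bearing the rDNA and essential X tip.

That makes my heterozygous males Ts(1)/Y; Ts(4)/ey. An ey/ey balancer male would have no tip and would die. Since the lethal kills the other males, the requested line would have no fathers.

So I will move the lethal over fluorescent FM7c, then make eyeless homozygous. That last step also removes any Ts(4), which outcrossing alone might leave behind. If we really need Tubby, my fallback is rescuing the males with Dp(1;f)1187.

The control females can exist, but they will have just one X tip, and I must warn my colleague. Their share of daughters is p = tv/(tv + 1 − t), with t the proportion of Ts(1) sperm carrying ey and v their relative survival. Putting both at one half gives a third, so 50/p means 150 daughters.

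I trust neither input much. The survival guess mixes in ordinary balancer costs, and t has not been measured. The rDNA could make Ts(4) pair with the Y and travel opposite it, leaving very few ey sperm with Ts(1). I will start pilot vials, tally daughters apart from sons, and size the real cross as 50 divided by the lower confidence limit for p.

Finally, I will test the old and new balancers by mating females to ey/ey males and backcrossing their balancer daughters. With FM7c, I expect about half the balancer sons to be eyeless. With FM7-A, I expect essentially none, despite eyeless balancer sisters.

Friday's order will cover only the rebalancing, pilot and test crosses.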